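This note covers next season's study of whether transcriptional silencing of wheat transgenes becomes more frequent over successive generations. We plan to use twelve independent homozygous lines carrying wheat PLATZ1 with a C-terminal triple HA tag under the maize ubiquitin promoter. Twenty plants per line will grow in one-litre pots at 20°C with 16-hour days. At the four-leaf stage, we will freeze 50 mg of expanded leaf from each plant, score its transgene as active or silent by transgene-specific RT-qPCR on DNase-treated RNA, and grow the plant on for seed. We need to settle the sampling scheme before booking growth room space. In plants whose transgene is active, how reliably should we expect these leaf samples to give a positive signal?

What would make an active transgene read as negative? I would need either too little transcript in this tissue or an assay that misses it.

Could the promoter be quiet in these leaves? It comes from maize, but it drives strong, broad expression in wheat, including young expanded leaves. Heat and stress can raise its activity, but it needs neither, so I see no difficulty at 20°C.

Does the native expression pattern of PLATZ1 matter? I would worry if its own promoter were driving it, but that has been replaced. Rapid turnover of the protein or poor detection of the HA tag is also irrelevant, because I am measuring RNA. I know of no established mechanism that would clear this transcript from leaves, and even a fairly unstable message should be detectable from so strong a promoter.

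Could I sample a plant without the transgene, or take too little tissue? Homozygosity rules out ordinary segregation, and 50 mg of leaf supplies ample RNA. Insertion site will affect expression among the twelve lines, but RT-qPCR has the range to accommodate that.

Might a positive come from something else? The transgene-specific assay excludes the native copies, and DNase treatment addresses genomic DNA. Could extra PLATZ1 alter growth? It might, but sampling by leaf stage keeps the tissue comparable, and a shorter plant would still express the transgene.

What do I expect, then? I am highly confident that nearly every plant with an active transgene will give a clear positive, with the rare misses coming mainly from failed extractions or reactions. I would keep the single leaf sample at the four-leaf stage and book the space as planned.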